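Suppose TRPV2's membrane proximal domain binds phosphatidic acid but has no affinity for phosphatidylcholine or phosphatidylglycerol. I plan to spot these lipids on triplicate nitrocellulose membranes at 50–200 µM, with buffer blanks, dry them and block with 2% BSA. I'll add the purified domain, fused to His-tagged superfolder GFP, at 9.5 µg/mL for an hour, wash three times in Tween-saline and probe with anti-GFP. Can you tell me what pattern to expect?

Since your antibody detects GFP, the first thing to consider is whether the tag could stick to lipids by itself. Superfolder GFP is a very soluble barrel with a net negative charge near neutral pH, so it has little attraction to phosphatidic acid or phosphatidylglycerol, and its size doesn't make it a lipid binder. The His tag is mostly uncharged at that pH. To mislead you, either would have to hold on through three detergent washes after being applied at only a few hundred nanomolar, roughly. That is unlikely, and a membrane probed with His-tagged GFP alone would document it.

The blocker and washes also do more than suppress background. BSA can bind lipids, and Tween can lift some from nitrocellulose. However, albumin mainly takes up fatty acids and lysolipids, while ordinary long-chain diacyl phospholipids remain well enough under these standard conditions. Losses would have to be nearly complete to erase the pattern, so I'd expect at most some dimming. Drying changes how the lipids are packed, but leaves phosphatidic acid headgroups available.

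You should see signal on the phosphatidic acid spots on all three membranes, generally strengthening from 50 to 200 µM and possibly levelling off at the top. Phosphatidylcholine, phosphatidylglycerol and the buffer blanks should stay at background. The blank phosphatidylglycerol spots are especially informative, because they show that a negatively charged lipid alone isn't sufficient. Read the intensities as evidence of selectivity, since they won't give you a binding constant.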